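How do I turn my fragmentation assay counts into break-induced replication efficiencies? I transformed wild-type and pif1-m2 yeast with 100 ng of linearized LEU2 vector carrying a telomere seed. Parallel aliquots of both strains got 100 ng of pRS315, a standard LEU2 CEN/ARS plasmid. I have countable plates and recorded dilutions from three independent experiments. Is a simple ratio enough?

Divide each linear-vector count by its matching pRS315 count, after correcting both for the fraction plated. Then compare mutant with wild type within each experiment, and report the mean and spread across the three.

Normalization can go wrong in pif1-m2 when the circular control itself contains a telomere seed, because that circle may fail to transform the mutant. Your seed is only on the linear vector. pRS315 has no telomeric sequence, and you used it for both strains, so the simple ratio is right and nothing needs repeating.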